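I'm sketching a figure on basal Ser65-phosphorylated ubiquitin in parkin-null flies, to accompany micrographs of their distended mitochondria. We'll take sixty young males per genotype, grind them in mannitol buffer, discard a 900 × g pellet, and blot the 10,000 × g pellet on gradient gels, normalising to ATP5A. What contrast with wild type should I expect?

Ask whether your recovery marker lives in the same material as your target. When it doesn't, handling can strip out one while sparing the other. In crabs, losing small regions of a storage organ during dissection removes most of one molting hormone, while an evenly spread reference peptide hardly changes.

Your mark is concentrated on disrupted mitochondria that are poor in ATP5A and probably don't sediment with healthy ones. Expect respectable ATP5A bands and only a slight contrast, which would wrongly suggest that the organelles in your micrographs carry little phospho-ubiquitin.

Make the figure from whole-fly detergent lysates, where the mutant signal is strong and young wild types show almost none. Bead-beat batches of twenty in 180 µL of cold RIPA with protease and phosphatase inhibitors. Give the membranes ten minutes on ice to dissolve, then clear twice at 21,000 × g. Load 30 µg, and replace ATP5A normalisation with a total-protein stain.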